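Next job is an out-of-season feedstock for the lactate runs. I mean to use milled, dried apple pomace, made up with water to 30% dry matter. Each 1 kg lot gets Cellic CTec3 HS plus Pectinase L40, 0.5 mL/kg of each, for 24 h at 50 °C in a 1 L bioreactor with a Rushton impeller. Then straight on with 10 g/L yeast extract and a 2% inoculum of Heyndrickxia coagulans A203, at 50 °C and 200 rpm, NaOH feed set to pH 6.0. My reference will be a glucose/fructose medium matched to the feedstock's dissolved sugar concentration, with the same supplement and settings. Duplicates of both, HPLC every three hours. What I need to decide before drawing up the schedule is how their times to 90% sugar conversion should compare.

Let's start with what HPLC sees, which is dissolved sugar in whatever liquid we can withdraw. That tracks the batch only if the vessel is mixed. Dried pomace holds several times its weight in water, and we are supplying just 2.3 g per gram. Even allowing for soluble sugars, we should expect a stiff paste. Could the enzymes thin it? They would have to release much of that bound water, which is unlikely at 0.5 mL/kg when they can barely be distributed.

A Rushton at 200 rpm will probably carve out a cavity and leave the rest stationary. NaOH will pool while other regions remain too acidic, even if the probe reads 6.0. Continued hydrolysis could also replenish sugar and hide consumption, but with little fermentation we would mainly see high, erratic readings.

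So we should expect the pomace to be much slower than the reference, possibly never reaching 90%, and the difference would mostly reflect mixing and pH control. Before scheduling, let's hydrolyse one lot and check that it circulates and can be sampled. If it cannot, we should drop to roughly 10–15% dry matter, feed solids gradually, or ferment a pressed extract. We then set pH 6.0 before inoculating and rematch the reference sugars.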